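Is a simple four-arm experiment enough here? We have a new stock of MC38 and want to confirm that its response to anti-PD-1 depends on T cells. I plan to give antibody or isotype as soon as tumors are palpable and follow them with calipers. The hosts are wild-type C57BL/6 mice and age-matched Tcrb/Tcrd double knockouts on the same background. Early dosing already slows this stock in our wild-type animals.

Your double knockouts make neither alpha-beta nor gamma-delta T cells, so the simple design is appropriate.

Early dosing can mislead when hosts are only partly depleted, as after anti-Thy1.2 and thymectomy. Those animals keep functional T cells that can suffice against just-palpable MC38. That comparison calls for piloting several tumor sizes and, if advanced tumors resist even in controls, giving chemoradiotherapy first. Your knockouts have no residual T cells to conceal the defect, and your controls already respond. Radiation and cisplatin would only complicate the answer.

Go ahead as planned:

1. Confirm genotypes and check by blood flow cytometry that the knockouts lack T cells. Match sex and housing across groups.
2. Implant the same subcutaneous dose in all animals from one cell preparation, using the inoculum that already works for you.
3. When each tumor becomes palpable, randomize the mouse within its genotype to anti-PD-1 or isotype. Enroll by size, since tumors may appear sooner in knockouts.
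4. Give both hosts your established antibody schedule, for example three intraperitoneal doses of 10 mg/kg, three days apart.
5. Have someone blinded to treatment measure tumors three times a week until the approved humane endpoint. Calculate volume as length × width²/2.
6. Fit a mixed model to log volume, accounting for repeated measurements of each mouse, and test genotype × treatment × time. Keep both isotype arms, because faster baseline growth in knockouts is a separate matter from lost drug benefit.

If the response requires T cells, treated and isotype curves should diverge in wild-type mice and stay together in knockouts. MC38 responsiveness differs among laboratories, especially at larger sizes, so check that the wild-type benefit appears in this run too. Your conclusion will concern whether T cells are required at all. It will not establish how many are enough.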